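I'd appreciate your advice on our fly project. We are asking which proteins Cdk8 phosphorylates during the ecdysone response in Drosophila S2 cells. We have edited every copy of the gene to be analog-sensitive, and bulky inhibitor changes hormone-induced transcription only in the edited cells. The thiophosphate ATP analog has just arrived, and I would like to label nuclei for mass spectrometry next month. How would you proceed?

Start by transfecting your edited cells with tagged, analog-sensitive Cdk8. Endogenous enzyme can account for an inhibitor phenotype yet mark too few molecules for peptide identification.

Before harvesting, demonstrate higher Cdk8 abundance by western blot and recover cyclin C in a tag pulldown. Then label transfected, untransfected and wild-type nuclei, alkylate, and compare thiophosphate ester signals, because a gain in flies is unproven. Transfection is unnecessary if untransfected nuclei give robust specific signal and recognized substrates.

Treat targets found with added Cdk8 as provisional until inhibitor experiments in your original line support them.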